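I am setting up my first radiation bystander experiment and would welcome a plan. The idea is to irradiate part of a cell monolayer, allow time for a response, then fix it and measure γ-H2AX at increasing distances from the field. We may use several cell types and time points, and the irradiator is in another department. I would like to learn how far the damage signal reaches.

Leave every dish motionless from irradiation until you have fixed it in place. Keep it warm and at the right pH, for instance on a heated stage in CO2-independent medium.

Bringing live dishes home seems harmless, but in confluent brain endothelial cells 30 minutes after X-rays, it lowers counts roughly 1.5–3 mm out relative to the border, understating the reach. Travelling shams correct only for background. For other cells and times the question is open, so test any journey before relying on it:

1. Set up carried and still dishes, each with unirradiated shams, in three or more independent runs.
2. Use the same medium, holding conditions and fixation time.
3. Decide on a distant band and an agreement margin in advance.
4. Score percent-positive nuclei blind and subtract the shams, with no border normalisation.

A difference means giving up transport or reporting its bias. Agreement within the margin, with both groups clearly above shams, lets you transport consistently. In every other case, go on fixing at the irradiator.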